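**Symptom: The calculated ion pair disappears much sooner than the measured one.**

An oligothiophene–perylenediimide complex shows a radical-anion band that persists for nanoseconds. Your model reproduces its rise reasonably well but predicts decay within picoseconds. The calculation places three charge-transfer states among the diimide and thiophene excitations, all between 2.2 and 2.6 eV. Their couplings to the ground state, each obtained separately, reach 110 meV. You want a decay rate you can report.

Replace the separate calculations with one multistate fragment charge difference treatment that includes the ground state.

**Remedy:** Form the donor-minus-acceptor charge matrix across all low-lying states, keeping the bright excitations. Find its eigenvectors and group them as neutral (eigenvalues around 0) or charge-transfer (around ±2). Carry the adiabatic Hamiltonian into this basis and diagonalize each group internally. The elements linking groups are your couplings. Enlarge the set until they hold steady, then recalculate the rates.

**Likely cause:** Neighboring excitations add a spurious contribution to the transition charge difference, which the two-state expression multiplies by more than 2 eV. Even a fairly clean charge-transfer state can thereby acquire a recombination coupling up to a hundred times too large. Separation couplings seldom move beyond threefold in either direction, which would explain the reasonable rise time.

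**Confirmation:** Not every group finds this behavior, so see whether your couplings actually drop. Also examine the solvation treatment and reorganization energy, since inverted-region decay is sensitive to both.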